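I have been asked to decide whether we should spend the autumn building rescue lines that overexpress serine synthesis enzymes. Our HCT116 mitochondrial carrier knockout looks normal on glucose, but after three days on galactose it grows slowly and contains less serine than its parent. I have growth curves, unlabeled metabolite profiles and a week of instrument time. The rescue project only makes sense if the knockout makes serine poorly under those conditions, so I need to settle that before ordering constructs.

Most people would start by labeling something the cells already eat, and so would I. But glutamine puts little carbon into 3-phosphoglycerate (3-PG) even over days, and galactose enters glycolysis slowly. I could end up staking months of cloning on a faint signal.

The tracer can differ from the growth sugar. A defect built over days can outlast minutes of glucose, which labels 3-PG quickly. After 72 hours on galactose, I will spike concentrated [U-¹³C₆]glucose into the existing medium, with no wash, at the lowest dose that labels 3-PG well in a pilot. I will quench triplicate wells at 10 and 30 minutes.

For 3-PG, phosphoserine and serine, I will correct for natural abundance and divide M+3 by the sum of M+0 through M+3. Strong, matching 3-PG labeling with weaker product labeling would place a block downstream of 3-PG. If unpulsed cells also show accumulated 3-PG and depleted products, I will recommend the rescue lines. A negative result would be less decisive, because glucose might reverse the defect within minutes.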